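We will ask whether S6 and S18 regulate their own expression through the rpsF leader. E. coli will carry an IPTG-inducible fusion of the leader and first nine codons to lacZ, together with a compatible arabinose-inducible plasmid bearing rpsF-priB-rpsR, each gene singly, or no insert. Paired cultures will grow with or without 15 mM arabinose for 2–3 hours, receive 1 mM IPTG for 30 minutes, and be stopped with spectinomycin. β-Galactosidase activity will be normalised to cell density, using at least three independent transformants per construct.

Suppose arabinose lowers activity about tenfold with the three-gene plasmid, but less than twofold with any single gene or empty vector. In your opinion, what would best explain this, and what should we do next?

I picture the cell spending two to three hours accumulating S6, PriB and S18 before IPTG arrives. Once ribosome assembly has taken what it needs, surplus S6 and S18 can form their usual heterodimer. New reporter transcripts then appear in a cell already stocked with a potential repressor. If binding the leader needs the dimer, either protein alone would do little, because its endogenous partner is mostly in ribosomes.

Could the cell instead be too sick to translate anything? The single-gene controls don't fully exclude a burden peculiar to the combination. However, a tenfold fall in general protein synthesis would nearly stop growth, which would be obvious in the density readings. Excess S6 and S18 might slow growth somewhat, but I see little reason to expect such a collapse. The empty vector also shows that arabinose itself cannot explain the effect, and spectinomycin arrives only after the measured enzyme has been made.

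My other reservation is that the active plasmid also carries priB, so the result alone doesn't identify the necessary pair. PriB is a replication restart protein that binds single-stranded DNA, whereas S6 and S18 bind RNA together, which makes them much the likelier partners.

I think the best explanation is autoregulation by an S6:S18 complex acting on the rpsF leader, probably by inhibiting translation. Next I would express rpsF and rpsR without priB, expecting repression to persist, and test an unrelated leader-lacZ fusion, expecting little change. I would then mutate the leader's predicted binding site and the S6:S18 interface, looking for loss of repression while checking basal reporter activity and protein levels. Reporter mRNA measurements would help distinguish translational from transcriptional control, allowing for faster decay of untranslated RNA, and a binding assay with purified proteins would establish that the interaction is direct.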